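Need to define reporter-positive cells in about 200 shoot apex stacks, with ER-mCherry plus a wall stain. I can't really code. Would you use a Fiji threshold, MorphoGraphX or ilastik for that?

I'd use MorphoGraphX. It needs no coding, was built for tissues like the apex, and lets you outline cells from the wall stain and then measure mCherry in each. Keeping those steps separate stops reporter brightness from influencing the boundaries.

Work out the settings on five to ten representative stacks:

- Choose the geometry. For L1 alone, use a surface mesh and project signal from roughly 2 to 5 µm deep. For inner layers, segment in 3D, ideally with z steps of 0.5 µm or less.
- Check the voxel size, blur the wall channel by about 0.3 to 0.5 µm, and run the watershed. Correct merged or split cells with the reporter hidden.
- Export mean mCherry intensity per cell to a spreadsheet. ER lies close to the walls, so exclude a thin border to limit spillover from neighbours.
- Set the cutoff from reporter-free apices with the same stain and imaging settings, for example at their 99th percentile. Compare within layers, since signal fades with depth.
- Check the calls against about 100 cells scored by eye, looking for a perinuclear ring around a dark nucleus. Include dim cells beside bright ones, because ER-mCherry constructs can also yield free mCherry that moves through plasmodesmata and passes the cutoff. If those cells are smoothly filled, nucleus included, count only cells with clear ER signal as expressing, and check the boundary with ER-YFP or an RNA in situ if it matters. Then fix the settings and confirm that a slightly different cutoff gives the same conclusion.

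If the walls are faint at depth, run PlantSeg first and import its labels. It has a graphical interface, pretrained models and batch processing, which can save a lot of correction across 200 stacks.

Use ilastik if MorphoGraphX won't run on your computer (some features need an NVIDIA card) or your staining needs a custom-trained wall classifier. A Fiji threshold is enough if you only need the domain's size or position and its edge passes the same check by eye, but it tends to fragment ER signal and merge adjacent cells.

Before starting, check whether your wall stain is propidium iodide or FM4-64, as both overlap with mCherry. If walls show strongly in the reporter channel, you'll need spectral unmixing, or calcofluor on fixed, cleared apices for future samples.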